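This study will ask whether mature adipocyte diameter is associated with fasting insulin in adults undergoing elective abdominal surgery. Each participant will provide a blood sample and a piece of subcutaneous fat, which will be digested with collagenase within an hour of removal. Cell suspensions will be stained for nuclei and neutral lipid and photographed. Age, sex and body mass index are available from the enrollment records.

Adipocytes will be collected by standard flotation. Recovery from the pellet is a concern when stromal cells are differentiated in vitro, since some cultures, notably OP9 at day six, can sediment despite containing lipid. The cells measured here will have matured in the body and been isolated directly from tissue. Their single large droplet makes them less dense than buffer, so neither pellet recovery nor size sorting is required.

Each digest will be coarsely strained and allowed to separate. The buoyant cells will be transferred with wide-bore pipettes, washed twice and gently resuspended immediately before imaging. The sedimented stromal and blood cells will be excluded.

An observer blinded to insulin values will measure intact, nucleated adipocytes in systematically chosen fields. Lipid spheres without nuclei will not be counted. Digestion time and visible free oil will be recorded as indicators of possible breakage.

The participant will be the unit of analysis. Log fasting insulin will be regressed on median adipocyte diameter, adjusting for age, sex and body mass index, and the coefficient will be reported with its 95% confidence interval.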